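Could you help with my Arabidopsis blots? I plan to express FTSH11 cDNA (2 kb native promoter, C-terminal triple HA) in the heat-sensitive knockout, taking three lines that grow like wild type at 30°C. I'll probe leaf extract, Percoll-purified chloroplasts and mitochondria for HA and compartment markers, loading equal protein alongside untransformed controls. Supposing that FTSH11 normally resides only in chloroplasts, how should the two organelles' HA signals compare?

My first question is whether the tagged protein will behave like the native one. A C-terminal tag could disturb folding or activity, but these lines restore growth at 30°C, so enough functional protease must reach the right place. The targeting sequence is at the N terminus, far from the tag, and the native promoter makes gross overexpression less likely. Rescue cannot exclude a small misplaced pool, but I see no reason for triple HA to create one in three lines.

I also wonder about plastid fragments in the mitochondria, which are common in leaf preparations even after Percoll. At equal protein loading, a few percent contamination should give only a faint band. A signal rivalling that of chloroplasts would need heavy contamination or selective carryover of envelope membranes, so I would include an envelope protein such as Tic110 among the markers.

I expect a clear HA band in chloroplasts, similar to or somewhat stronger than that in leaf extract, and little or none in mitochondria despite a strong mitochondrial marker. The untransformed controls should lack the band. A faint mitochondrial signal that tracks the envelope marker would indicate carryover and would still fit a chloroplast-only location.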